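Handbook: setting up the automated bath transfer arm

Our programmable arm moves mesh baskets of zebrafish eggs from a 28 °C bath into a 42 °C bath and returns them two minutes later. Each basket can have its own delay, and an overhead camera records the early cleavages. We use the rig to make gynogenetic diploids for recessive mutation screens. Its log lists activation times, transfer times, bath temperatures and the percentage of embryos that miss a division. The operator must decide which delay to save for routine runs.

The missed divisions in the log arise because heat blocks the second centrosome duplication while DNA keeps replicating. Both early and late shocks do this, so a high camera score does not identify a well-tolerated delay. Most cleanly stalled embryos can still be malformed or dead the next day. Their prospects depend on the stage at which they entered the hot bath.

1. Enter 18 minutes as the provisional delay. This is the most important setting, because it targets the roughly two-minute gap between pronuclear fusion and first prophase. The traditional 13 and 22 minutes fall on either side, where tolerance is poorer.
2. Activate eggs together in vitro and start the timer at activation. Timing from basket loading would shift the stage heated.
3. Fix unheated samples every two minutes from 10 to 30 minutes, and stain DNA, α-tubulin and γ-tubulin. The end of fusion may differ locally by a couple of minutes.
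4. Program sibling baskets two minutes apart around that stage, add the traditional times, and repeat with several clutches. Wider spacing may miss the peak or find only the weaker window near 24 minutes.
5. Sort at 35–45 and 50–60 minutes for embryos one division behind controls. Accept one-cell and two-cell stalls, because both can develop normally. Reject irregular cleavage and acellular patches.
6. Inspect morphology at one day and swim bladders at five to seven days, since the camera stops before most damage shows.
7. Log all counts. Calculate yield as (clean stalls ÷ treated) × (normal embryos ÷ clean stalls) × (inflated larvae ÷ normal embryos). Healthier selected embryos do not necessarily mean more larvae per egg.
8. Check for 50 chromosomes and no paternal marker, to exclude haploids and ordinary fertilization.
9. Save the delay with the best repeatable yield. Local counts should decide, because support for 18 minutes is modest and better adult survival is unproven.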